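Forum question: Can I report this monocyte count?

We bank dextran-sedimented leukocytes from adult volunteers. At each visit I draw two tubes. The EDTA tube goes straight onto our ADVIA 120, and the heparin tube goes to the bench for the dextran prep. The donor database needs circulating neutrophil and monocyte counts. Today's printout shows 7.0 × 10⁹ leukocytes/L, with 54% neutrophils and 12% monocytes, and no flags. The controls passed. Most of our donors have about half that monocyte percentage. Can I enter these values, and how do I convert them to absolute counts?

Best answer: Yes, you can enter them as measured.

There is a situation in which a high monocyte percentage from this instrument would mislead you. The ADVIA 120 classifies cells partly by myeloperoxidase staining. Neutrophils that have been through dextran sedimentation or a density gradient release some of that enzyme, stain more weakly and slip into the monocyte gate. For an isolated suspension, you would keep only the total from the baso channel and get the differential from a cytospin or flow cytometry.

Your printout, however, comes from the EDTA tube, which went straight onto the analyser. Those cells were never isolated, and what happened to the heparin tube cannot affect them. Fresh whole blood is the sample that the automated differential was designed for, so follow the ordinary routine.

1. Confirm that the sample identifier matches the donor and that the tube was properly filled, mixed and free of clots.
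2. Apply your usual review rules. The controls passed and there are no flags, so a blood film is needed only if your laboratory's criteria call for one at this count.
3. Multiply the total by each fraction. Neutrophils are 7.0 × 0.54, or about 3.8 × 10⁹/L. Monocytes are 7.0 × 0.12, or 0.84 × 10⁹/L.
4. Enter both the percentages and the absolute counts, with the collection time, and label them as an automated differential on fresh whole blood.
5. Compare the absolute counts with your local reference intervals, and handle anything outside them under your normal donor procedure.

Monocyte counts vary between people and between visits, so being above your other donors is no reason to discard the result. Your database asks what was circulating in this volunteer, and you measured the right sample to answer that. You do not need a correction or an extra assay.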